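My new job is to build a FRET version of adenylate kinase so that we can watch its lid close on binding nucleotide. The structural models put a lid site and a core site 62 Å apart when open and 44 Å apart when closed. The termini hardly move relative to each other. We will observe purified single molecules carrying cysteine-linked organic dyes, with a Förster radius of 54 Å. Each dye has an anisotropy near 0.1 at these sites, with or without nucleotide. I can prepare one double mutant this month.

My instinct is to label the pair that moves most, so I should recall when that instinct fails. It can fail with genetically encoded sensors, where inserting two whole fluorescent proteins may spoil folding or closure. Those bulky fluorophores also turn slowly and can hold preferred angles, which is probably why even adjacent termini can give a signal. In that situation, a library of circular permutants fused at the ends is a sensible first choice.

Here I am attaching small dyes to side chains, so no domain interrupts the fold. Their low anisotropy in both states tells me that they rotate extensively before emitting. The orientation factor should stay near its average of 2/3, leaving distance to determine the signal. I can use the lid and core sites as proposed.

1. I will check the expected contrast with E = 1/[1 + (r/R0)^6]. It gives about 0.30 open and 0.77 closed, although the dye linkers will shift these values somewhat.
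2. I will make the double cysteine mutant, replacing any other reactive cysteine.
3. I will reduce the protein, remove the reductant, label with both maleimides and purify away free dye.
4. I will compare its activity with that of unlabelled enzyme, since even small labels deserve that check.
5. I will record bursts at roughly 50 pM, using alternating excitation to select molecules carrying both dyes.
6. I will correct for background, donor leakage and direct acceptor excitation, then calculate E = IA/(IA + γID). Here IA and ID are the corrected acceptor and donor counts, and γ accounts for their different quantum yields and detection efficiencies.
7. I will titrate nucleotide and look for a shift towards higher efficiency that reverses on its removal.

Nothing here calls for a terminal library, so I will order the primers today.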